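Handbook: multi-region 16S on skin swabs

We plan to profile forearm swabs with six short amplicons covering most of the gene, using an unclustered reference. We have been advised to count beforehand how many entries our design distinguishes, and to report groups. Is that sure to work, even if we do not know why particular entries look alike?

Yes. The count tells you what error-free reads can distinguish, whatever causes the ties, though it does not break them. Six regions shrink the groups greatly, yet in unclustered May 2013 Greengenes only about 40% of entries end up unique.

1. Expand entries with up to three ambiguous bases, discard those with more, and remove duplicates, so that you compare distinct sequences.
2. Run in silico PCR with at most two mismatches per primer, because regions that fail to amplify supply no reads.
3. Keep only the bases your reads cover, because differences elsewhere are invisible.
4. Group identical entries and count those left alone, adding regions one at a time. This is the number to plan from, since it belongs to your primers, read length and database.
5. Assign swab reads by primer, match them to references and fit all regions jointly, so that each helps narrow the candidates.
6. Report every group with the exponential of its Shannon entropy, which gives the effective number of candidates, and reserve single-entry names for groups of one.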